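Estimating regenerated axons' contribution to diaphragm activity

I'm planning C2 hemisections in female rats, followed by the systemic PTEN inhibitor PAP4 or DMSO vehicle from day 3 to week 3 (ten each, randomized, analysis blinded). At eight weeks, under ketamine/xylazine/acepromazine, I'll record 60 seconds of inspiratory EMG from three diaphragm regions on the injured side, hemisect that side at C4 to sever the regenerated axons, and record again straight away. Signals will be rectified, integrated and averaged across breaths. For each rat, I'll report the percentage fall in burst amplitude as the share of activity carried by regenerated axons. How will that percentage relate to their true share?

The diaphragm is driven by phrenic motor neurons at roughly C3–C6, so a C4 hemisection cuts through the motor pool itself. It destroys some neurons, interrupts spared pathways alongside regenerated ones, and can temporarily suppress surviving neurons through spinal shock. Recording immediately captures all these effects, so amplitude could fall substantially even without regeneration.

Your percentage will therefore probably overestimate the true share, although it also misses regenerated inputs ending above the cut. Subtracting the vehicle group's fall won't fully correct this, because PAP4 may strengthen spared pathways too. Recut at the original C2 site, include sham recuts, let activity stabilize, and confirm by tracing that axons crossed the lesion.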